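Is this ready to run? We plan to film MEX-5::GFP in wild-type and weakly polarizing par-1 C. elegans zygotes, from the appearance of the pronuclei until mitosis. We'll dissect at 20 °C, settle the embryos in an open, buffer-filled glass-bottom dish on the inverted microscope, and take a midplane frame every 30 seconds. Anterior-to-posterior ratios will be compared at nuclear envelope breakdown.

Starting that early means that a fragile process has to unfold in your apparatus. Handling that a normal specimen tolerates can upset a weakened one, perhaps because it lacks a backup, and matched controls won't remove that effect. With weak par-1 zygotes, the trouble is compression during polarity establishment, which can make the results variable. That is why, on an agarose pad, you would accept only embryos already at pronuclear migration or later when the coverslip went on.

For that to happen, though, something has to press on the embryo. Yours rest on glass with only buffer above them, so compression never begins and there is no reason to exclude young zygotes. Film from pronuclear appearance and compare the genotypes at envelope breakdown, just as you planned.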